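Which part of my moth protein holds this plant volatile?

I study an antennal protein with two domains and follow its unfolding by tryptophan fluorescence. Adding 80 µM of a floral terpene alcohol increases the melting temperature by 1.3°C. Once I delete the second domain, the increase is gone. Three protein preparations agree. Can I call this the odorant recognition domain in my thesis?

First, melt both constructs with 80 µM CHAPS, matching your odorant concentration and keeping buffer and solvent identical. Include vehicle, odorant, and a known ligand if you have one. Subtract each construct's vehicle melting temperature, and compare the shifts across replicates.

A domain with exposed hydrophobic patches can pick up all sorts of molecules, so an ordinary detergent may also add a degree or two that disappears on deletion. If it does, your curves cannot demonstrate recognition, however repeatable they are. Detergents can also destabilize proteins, and reports from different labs are mixed, so find out which way yours moves and how far.

Then look for saturation by another technique. With surface plasmon resonance, dilute twofold from about 200 µM, solubility permitting, and fit R = Rmax × C/(Kd + C). You need a plateau no higher than the immobilized protein response times the odorant-to-protein mass ratio for one site. Check stoichiometry by calorimetry. Name the domain only when saturation, stoichiometry, and the deletion all support it.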